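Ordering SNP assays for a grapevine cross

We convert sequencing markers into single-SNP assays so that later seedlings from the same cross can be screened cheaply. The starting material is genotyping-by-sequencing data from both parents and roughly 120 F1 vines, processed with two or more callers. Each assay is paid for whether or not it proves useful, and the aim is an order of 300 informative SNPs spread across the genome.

1. Start from each caller's full output, retaining nonrepetitive sites called in at least 80% of vines. Checking only shared, segregating markers hides false heterozygotes at monomorphic sites, where assays would be wasted.

2. Compute each site's heterozygote proportion (Ho) and minor allele frequency (MAF), because the family is more dependable than two parental calls.

3. Tally errors by class, so that one cannot mask another. For Ho <0.2 (AA×AA), tally every minor-allele call. For Ho >0.8 (AA×aa), tally homozygous progeny and heterozygous parents. Between these, tally minor-allele homozygotes and inconsistent parents when MAF ≤0.37 (AA×Aa), and homozygous parents otherwise (Aa×Aa).

4. Sweep genotype quality cutoffs and choose a caller at equal numbers of middle-class calls. High scores are no guarantee, as Tassel 3 at 99 can leave about thirty false SNPs for each one from GATK at 20. That estimate is thinly supported, so let your tallies decide.

5. Order only sites with Ho near 0.4–0.6 and consistent parents, since this removes most false SNPs. Individual false heterozygotes at these sites can still go undetected.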